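Can an inhibitor be trusted to change only the step under study? Bafilomycin stops digestion in lysosomes, so proteins destined for them should collect there. After long treatment, however, a protein may collect upstream in the Golgi, probably because that compartment needs the same proton pump. Normal delivery is then underestimated. A tool that alters the supply to a process distorts our view of the process itself.

**Worked case.**

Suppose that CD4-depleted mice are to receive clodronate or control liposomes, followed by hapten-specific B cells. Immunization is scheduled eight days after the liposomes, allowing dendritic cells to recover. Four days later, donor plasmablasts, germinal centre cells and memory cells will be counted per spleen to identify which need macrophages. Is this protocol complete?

The inference rests on one agent having one consequence. If it also reduces the starting material, output falls however well the later step works. Just as bafilomycin can leave less cargo reaching lysosomes, clodronate can leave far fewer B cells in the spleen, even twelve days on, although its mechanism is unknown. Were donor cells to share in a threefold loss, a fourfold defect would read as twelvefold, and intact subsets would look impaired.

Findings differ among laboratories, so measure total B cells with counting beads, including CD138-positive, CD19-low cells, and present that result first. Where the pool is smaller, compare each donor subset as a percentage of that spleen's B cells.

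Because transfer follows depletion, include unimmunized recipients. Matching donor frequencies justify normalizing, whereas matching donor numbers favour counts. Call a defect selective when the subset falls both after normalization and as a share of all donor cells.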